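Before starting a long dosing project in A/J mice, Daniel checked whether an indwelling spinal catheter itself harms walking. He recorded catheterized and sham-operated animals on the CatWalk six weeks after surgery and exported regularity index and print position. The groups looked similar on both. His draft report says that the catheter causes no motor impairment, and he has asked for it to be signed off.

Healthy A/J mice already have abnormal print positions and regularity near 50%, so mild cord damage can leave both measures unchanged. Daniel's conclusion is therefore premature. He should examine girdle support first: 100 × time on only both forepaws or only both hindpaws / total time analyzed. Four-paw support comes second. He should compare per-mouse averages with his shams, testing two-sided and checking speed adjustment. These choices rest on limited contusion evidence, so he should also check open-field Basso scores before calling the catheter harmless.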